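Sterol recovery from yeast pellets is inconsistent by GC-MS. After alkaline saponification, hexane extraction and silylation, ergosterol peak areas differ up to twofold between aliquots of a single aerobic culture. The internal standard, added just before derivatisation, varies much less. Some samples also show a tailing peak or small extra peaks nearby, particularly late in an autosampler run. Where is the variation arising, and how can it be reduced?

Most of the variation probably arises during saponification and extraction. Your internal standard goes in after those steps, so it cannot correct for their losses, and its steadiness argues against injection being the main problem. The late tailing and extra peaks suggest a second, smaller problem with derivative hydrolysis, ergosterol degradation or a dirty inlet.

1. Add the internal standard to the pellet before saponification and quantify by area ratio. Cholesterol works well because it extracts and silylates much like ergosterol.
2. Standardise the pellets and digestion. Mix the culture while sampling, take 5 to 10 mg dry weight equivalent, and resuspend completely in 2 mL of 10% KOH in 90% methanol or ethanol. Heat at 80 °C for 60 to 90 minutes in PTFE-lined screw-cap glass tubes, vortexing periodically.
3. Make extraction exhaustive. Cool, add 1 mL water, and extract three times with 2 mL hexane, using a fixed vortex time and centrifuging to break emulsions. Avoid carrying over the alkaline layer.
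4. Protect the ergosterol, which is sensitive to light and oxygen. Use amber glass, add a little BHT, and stop evaporating under nitrogen as soon as the extract is dry.
5. Silylate under dry conditions with 50 µL each of anhydrous pyridine and fresh BSTFA with 1% TMCS, at 60 °C for 30 minutes. Run small, randomised batches within about 12 hours.
6. Fit a fresh deactivated liner and trim the column if a fresh standard also tails.

To locate the problem quickly, process five pellets and five aliquots of one pooled hexane extract. If only the pellets scatter, the fault precedes drying. If both do, look at drying and silylation. Reinject one vial throughout the run as well: free ergosterol (m/z 396) rising against its TMS ether (m/z 468) indicates hydrolysis, while tailing cured by a new liner implicates the inlet.

If the pellets still disagree, bead-beat them before saponification, since an internal standard cannot correct for incomplete release from cells.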